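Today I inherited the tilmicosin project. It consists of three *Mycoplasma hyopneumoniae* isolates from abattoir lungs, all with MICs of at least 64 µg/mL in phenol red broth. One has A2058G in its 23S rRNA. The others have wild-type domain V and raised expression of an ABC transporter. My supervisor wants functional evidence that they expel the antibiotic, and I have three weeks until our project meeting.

I should run paired MICs with and without 5 µg/mL reserpine, and validate that dose in parallel to save time. Borrowing 20 µg/mL from other mycoplasmas would suppress this organism's growth, leaving wells red for reasons unrelated to tilmicosin export. The smaller dose can still reveal shifts of a few hundredfold.

I will dilute 1 mg/mL stock in DMSO 1:100 in medium and put 100 µL into each 200 µL final well. That leaves 0.5% DMSO, which the comparison wells must also contain. Every isolate gets growth controls with reserpine alone and solvent alone.

Tolerance in field isolates is not established. Alongside the MICs, I will expose about 10⁶ CFU/mL to 0, 5, 10 and 20 µg/mL without antibiotic, keeping solvent constant. A dose passes only if it turns yellow with the control and daily counts over four days agree. I will include our susceptible reference. If 5 fails, the MICs must be redone at a lower dose.

A repeatable fall of fourfold or more would support efflux, although the A2058G isolate will probably remain resistant. Even with the expression data, I cannot credit that particular transporter, because reserpine acts on several pump families.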